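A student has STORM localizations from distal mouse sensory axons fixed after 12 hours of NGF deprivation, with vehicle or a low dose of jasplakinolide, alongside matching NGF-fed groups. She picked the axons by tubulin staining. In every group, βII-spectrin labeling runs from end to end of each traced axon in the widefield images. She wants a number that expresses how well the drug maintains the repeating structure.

A localization profile reflects both where spectrin is present and how it is spaced. When stretches empty, as can happen with 10 µM jasplakinolide, these factors need separate measurements. Here labeling is continuous, so only order remains to be compared.

Rings 190 nm apart align with themselves after a 190 nm shift and misalign after half that shift. Their autocorrelation C therefore gives amplitude = C(190 nm) − C(95 nm). She should bin at 10 nm, average curves from adjacent 1,900 nm segments per axon, and compare amplitudes directly.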